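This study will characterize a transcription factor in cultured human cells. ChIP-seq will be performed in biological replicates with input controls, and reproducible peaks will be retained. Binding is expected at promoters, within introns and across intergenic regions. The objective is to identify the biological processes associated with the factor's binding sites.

Assignment will cover the entire genome. Peaks up to 5 kb from a transcription start site will take the nearest gene, and peaks in linked enhancers will take all supported targets. All other peaks will default to the nearest start site. This default is essential: distance alone misses long-range targets, but link catalogs alone are too incomplete to improve on it.

Enhancers will comprise DNase hypersensitive sites and CAGE elements from many cell types, excluding promoter windows. They will not be widened to 1 kb, which is more likely to harm performance than improve it. Targets will be the union of direct ChIA-PET contacts, CAGE correlations and DNase correlations. No new looping experiments are planned, as pooled data generally suffice.

Poly-Enrich will test gene sets at FDR < 0.05, accounting for the sequence length allotted to each gene. A nearest-gene analysis will be reported alongside, with modest differences anticipated because both include promoters. Individual links will be treated as provisional, since broad coverage gains sensitivity at the expense of precision.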